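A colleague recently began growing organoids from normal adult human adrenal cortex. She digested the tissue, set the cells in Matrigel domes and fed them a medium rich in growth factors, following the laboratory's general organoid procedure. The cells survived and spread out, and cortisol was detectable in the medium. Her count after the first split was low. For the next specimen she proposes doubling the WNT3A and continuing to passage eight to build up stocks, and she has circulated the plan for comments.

The domes are the first thing to change. Adherent growth followed by loss of most cells at passaging is how these cells tend to behave in Matrigel. Embedding works when a single stem cell can generate an organoid. Adult adrenocortical cells instead assemble into organoids, and immobilising them probably interferes. Extra WNT3A would leave that obstacle in place.

The next specimen should go into suspension as follows.

1. Treat 24-well plates for two hours at room temperature with 1.6% Pluronic F-127 in PBS, then give two PBS rinses.
2. Incubate minced tissue at 37°C for 30 minutes in 1,000 U/mL collagenase I. Add serum to 10% and pass the digest through a 70 µm mesh.
3. Distribute roughly 30,000 cells to each well in liquid medium, omitting all matrix.
4. For that medium, combine advanced DMEM/F-12, B27, GlutaMAX, HEPES and antimicrobials with N-acetylcysteine (1.25 mM), nicotinamide (10 mM), A83-01 (500 nM) and Y-27632 (5 µM). Include WNT3A at 200, R-spondin1 at 500, EGF at 50, FGF2 at 50, FGF7 at 25 and FGF10 at 100 ng/mL.
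5. Exchange medium at three-day intervals, saving the aggregates. Expect floating organoids inside a week, and recheck the coating if cells flatten out.
6. Base each donor's splitting schedule on the ratio of cells recovered to cells seeded.

Passage eight is also unrealistic. Expansion fades after passage three, however good the organoids look, so she should build stocks by starting more wells.

Detectable cortisol alone is insufficient validation. She should show that it rises with ACTH, and look for plentiful lipid droplets, predominant NR5A1 and CYP11B1 staining, sparse SULT2A1 and virtually no CHGA. The product will resemble fasciculata rather than a zoned gland.

Support for suspension is still narrow and does not exclude every matrix. Any gel she needs should first be tried on spare cells and judged by recovery after passaging.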